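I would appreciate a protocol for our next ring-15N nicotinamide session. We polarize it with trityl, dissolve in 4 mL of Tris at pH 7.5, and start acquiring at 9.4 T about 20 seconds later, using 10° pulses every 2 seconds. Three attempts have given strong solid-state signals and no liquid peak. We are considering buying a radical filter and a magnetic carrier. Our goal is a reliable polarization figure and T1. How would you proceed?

Raise the pH of the traveling solution to 12–13 before you buy anything. Near neutrality, low-field relaxation erases this signal within seconds, and filters, carriers and D2O do not restore it. The lifetime continues to grow many units above the ring pKa of 3.35. Proton exchange may be responsible, although that is unproven.

1. Make the solvent from ordinary water, 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, and adjust it to pH 13. Avoid D2O, which can lower T1 and polarization in base.
2. Prepare the concentrate without base, since hydroxide converts nicotinamide to nicotinate. A trehalose glass with 29 mM trityl and 0.5 mM gadolinium is suitable. Hydrolysis takes tens of minutes even in hot base, so the transfer itself costs little.
3. Verify that a practice dissolution comes out at pH 12–13, then carry the real sample over without a protective additive or magnet.
4. Record it while it is still alkaline. If you later need neutral solution, add pretitrated acid at the magnet immediately before acquisition. Mix fully to avoid two resonances, but be quick, because a few seconds of shaking in the stray field can cost most of the polarization.
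5. Fit the decay of the peak near 300 ppm, and apply 1/T1 = 1/T1obs + ln(cos α)/TR with α = 10° and TR = 2 s. Expect roughly half a minute.
6. Calculate polarization against a thermal reference, including the nicotinate peak about 1.8 ppm upfield in that integral, because it forms during the long measurement. A well-optimized sample may reach around a tenth of full polarization.
7. If the peak is missing, recheck pH first. If T1 is short, try 8 mL of solvent, which may help for reasons that remain unclear.

The evidence is slim and results elsewhere are mixed, so repeat the alkaline run alongside your present buffer to see whether it holds for you.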